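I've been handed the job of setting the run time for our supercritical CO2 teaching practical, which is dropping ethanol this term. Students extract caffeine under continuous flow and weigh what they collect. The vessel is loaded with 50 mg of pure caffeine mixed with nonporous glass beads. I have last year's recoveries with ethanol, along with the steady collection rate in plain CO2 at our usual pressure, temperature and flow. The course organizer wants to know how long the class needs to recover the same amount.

The main thing I need to do is divide the mass to be recovered by the collection rate in plain CO2. That gives the basic run time, and last year's rate with ethanol has no place in it.

Would the final amount change too? I would worry about that with tea leaves or another plant material, where a weaker fluid can level off at a lower yield, possibly because the tissue holds some solute back. The evidence is mixed, and some such extractions nearly catch up, so I would have to measure each condition's curve and fit its own plateau.

Our charge, though, is a known mass of pure compound among inert beads. There is no tissue to retain it, and fresh CO2 will go on dissolving it until it is gone. A fixed extractable amount is the right assumption.

I'll use time = target mass / rate, add a margin for the tail as the last crystals shrink, and weigh the product from one rehearsal before sending the timetable.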